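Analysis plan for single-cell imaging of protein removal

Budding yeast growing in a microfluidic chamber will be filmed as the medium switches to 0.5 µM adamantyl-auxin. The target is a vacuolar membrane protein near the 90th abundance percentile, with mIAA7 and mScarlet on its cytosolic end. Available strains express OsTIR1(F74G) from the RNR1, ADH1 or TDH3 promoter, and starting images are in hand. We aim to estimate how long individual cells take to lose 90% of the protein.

The ADH1 strain will be the primary strain, because its receptor supply is already sufficient. We will not treat TDH3 as the maximum-depletion reference. Its very strong expression can reduce starting levels and raise the final residue, so cells might never cross our threshold and could be mistaken for nonresponders.

Images will be taken every five minutes for two hours, since ADH1 can give about 90% loss by 30 minutes and over 95% by 60. Solvent-treated chambers will provide the bleaching correction.

For each cell, the fraction remaining will be (F(t) − B)/(F(0) − B), where F is its intensity and B is that of untagged cells. We will record when this first reaches 0.1, retaining cells that never do as censored observations. Each strain's basal loss will be 1 − (F(0) − B)/(N − B), using mean intensities, with N from tagged cells lacking receptor.

Because the TDH3 penalty is target-dependent and sparsely documented, all three strains will be reported separately. ADH1 will be replaced only if another promoter leaves less target at 60 minutes with acceptable basal loss.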